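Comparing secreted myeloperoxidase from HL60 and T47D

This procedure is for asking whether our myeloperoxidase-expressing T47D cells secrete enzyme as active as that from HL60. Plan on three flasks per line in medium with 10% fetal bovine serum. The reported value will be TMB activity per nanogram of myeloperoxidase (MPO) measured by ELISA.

1. Culture both lines with catalase for 48 hours, trying 0.5 µM first. Otherwise, hydrogen peroxide inactivates secreted MPO despite serum, by different amounts in each line.
2. Feed with fresh catalase medium at 24 hours, because any damage is permanent.
3. Add 50 nM catalase when harvesting, as a safeguard during handling.
4. Immunocapture MPO and wash before TMB development, since catalase competes for the assay's peroxide.
5. Run the ELISA in separate wells. It counts inactive MPO too, so compare ratios only from protected flasks.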